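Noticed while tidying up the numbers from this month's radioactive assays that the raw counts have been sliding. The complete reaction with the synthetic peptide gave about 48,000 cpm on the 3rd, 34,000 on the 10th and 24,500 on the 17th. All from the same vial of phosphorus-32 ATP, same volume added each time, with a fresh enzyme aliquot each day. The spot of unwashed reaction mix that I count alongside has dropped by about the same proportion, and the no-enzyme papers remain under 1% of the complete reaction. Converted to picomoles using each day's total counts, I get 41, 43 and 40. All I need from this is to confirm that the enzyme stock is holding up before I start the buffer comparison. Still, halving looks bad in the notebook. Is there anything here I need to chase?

No, there's nothing to chase. Your enzyme is holding up, and the falling counts are just phosphorus-32 decaying with its 14.3-day half-life.

- Decay leaves about 71% after each week, so 48,000 cpm should become about 34,200 and then 24,400, almost exactly what you saw.
- The unwashed spot decays at the same rate, so converting with each day's total counts already corrects for it. Don't apply a second correction.
- Your 41, 43 and 40 pmol agree within ordinary pipetting error, and the blanks are still low.

Go ahead with the buffer comparison. Keep counting the total spot alongside the samples, compare in picomoles, and include your current buffer in each run as the reference. In another fortnight you'll have around 12,000 cpm, which is still plenty.

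For the notebook, write "Raw cpm fall as expected for ³²P decay; incorporation steady at 40 to 43 pmol from the 3rd to the 17th."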